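Spraying sterile, hormone-deficient plants is meant to reveal which compounds restore fertility. Yet even the genuine hormone, JA-Ile, can fail, possibly because closed buds shield the anthers. Until a known active compound works by the same route, a candidate's failure says little. Any assay with an obstacle between dose and target has this weakness, which is why I am writing about yours.

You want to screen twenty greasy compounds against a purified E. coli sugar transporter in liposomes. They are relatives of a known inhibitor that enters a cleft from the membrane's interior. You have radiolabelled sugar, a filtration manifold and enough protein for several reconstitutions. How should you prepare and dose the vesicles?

Your compounds must negotiate lipid much as the spray must negotiate a bud. If they cannot, uptake will continue and you will throw away real hits. Unlike the botanist, though, you get to choose the obstacle.

Don't choose on transport activity alone. For one ABC transporter, DMPC/DMPA preserves activity but raises the inhibitor excess needed from about tenfold to 300-fold, perhaps by hindering entry. I only suspect this for your protein, so pilot the known inhibitor in native-like POPE/POPG (4:1) beside any other mixture you favour. Hold the lipid ratio and preincubation constant, and go from equimolar to at least 300-fold. Screen in lipids where a low dose works, with that positive control in every run.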